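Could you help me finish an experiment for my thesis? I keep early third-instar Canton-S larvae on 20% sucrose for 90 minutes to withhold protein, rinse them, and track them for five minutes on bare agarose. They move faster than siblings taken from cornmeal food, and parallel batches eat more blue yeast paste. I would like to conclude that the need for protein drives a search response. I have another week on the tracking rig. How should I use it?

The usual approach takes extra yeast feeding as proof that protein hunger causes the speed, but your treatment also causes thirst. At 200 g/L divided by 342 g/mol, your sucrose is 0.58 M, enough to pull water out of larvae.

1. Run a water rescue first. After the sucrose, give larvae 15 minutes on plain water, then track them alongside fed larvae and larvae left on sucrose. Expect roughly fed speeds. Recovery without protein points to water balance, while any remaining gap may be nutritional.
2. Keep every rinse brief and identical, because soaking could erase the effect.
3. Measure drinking and yeast intake after 90 minutes on food, sucrose or water-soaked paper. Both deprived groups should crawl faster and eat more yeast, but only the sucrose group should drink more, by about twofold.
4. Test appetite separately. Remeasure it after the water rescue, and also try complete food containing 20% sucrose. Normal yeast intake on that diet ties the appetite to missing protein.

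Write one conclusion for speed and another for feeding, each based on its own test.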